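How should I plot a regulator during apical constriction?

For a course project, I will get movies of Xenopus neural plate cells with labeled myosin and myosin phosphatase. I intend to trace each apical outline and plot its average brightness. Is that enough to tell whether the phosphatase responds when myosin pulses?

You could end up calling a pulsing protein constant. In fly follicle cells, the phosphatase rises and falls at the basal myosin patch while the cell's basal average barely changes. Your frog cells may or may not do likewise.

Draw a small region where myosin builds up, follow it if it moves, and plot both channels beside the full-outline averages. Seeing the same pulses at both scales would persuade me that your outlines are enough. Until then, don't conclude anything about constancy from a flat average.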